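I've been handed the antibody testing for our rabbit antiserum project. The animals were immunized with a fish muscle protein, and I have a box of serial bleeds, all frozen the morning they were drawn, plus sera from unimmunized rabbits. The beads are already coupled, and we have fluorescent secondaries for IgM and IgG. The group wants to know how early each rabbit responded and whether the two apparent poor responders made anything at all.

Serum frozen straight away still has working complement, and complement can get between bead-bound antibody and the secondary. That can cost anywhere from half to nine-tenths of the signal. My best rabbits would still look fine, while the poor responders might look blank. I could dilute my way out for plentiful IgG, but a trace of early IgM might never show.

So my priority is a single 30-minute incubation of neat serum at 56°C, with the negatives getting exactly the same. I won't extend or repeat it for study samples, in case IgM suffers.

What I know comes largely from mice, and other labs' experience varies, so I need to see it work in rabbits. I'll take early, peak, late and unimmunized sera and keep an unheated twin of each. The pairs go on one plate in twofold steps from 1:20 through 1:160, with separate IgM and IgG readings. Then I'll divide heated by unheated median fluorescence. If immune sera gain distinctly more than negatives, or the unheated twins get brighter when diluted, I'll suspect blocking.

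I need about 25 negative sera. Their mean plus three standard deviations gives my cutoff, worked out afresh for each isotype, dilution and treatment. Otherwise I could mistake a heat-related rise in background for a response.

Whichever condition pulls weak positives furthest from negatives gets used for the entire box. I expect heated 1:20, but I'll abandon heating if it adds nothing or harms the antibodies.

Before trusting the curves, I want quiet antigen-free beads and heated signals that fade steadily on dilution. Heat might also expose epitopes, so I'll test the cause by spiking 240 µL of diluted heated sample with about 4 units of guinea pig complement. Readings should sink, and reheating should bring IgG back, though perhaps not IgM.

If those two rabbits remain below the cutoff, I'll write that antibody was not detected under these conditions.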